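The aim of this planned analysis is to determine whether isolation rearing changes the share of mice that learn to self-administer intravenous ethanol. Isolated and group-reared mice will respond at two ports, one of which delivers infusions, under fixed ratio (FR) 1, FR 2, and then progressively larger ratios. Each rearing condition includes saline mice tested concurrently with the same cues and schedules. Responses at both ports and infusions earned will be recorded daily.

The customary choice would be to discard all FR 2 failures. That can inflate group differences, because mice obtaining cheap ethanol through indiscriminate responding may discriminate later.

We will instead advance every mouse whose three-session mean infusions exceed its own saline group's upper 95% confidence limit (mean + t × SD/√n, for n controls). Those first attaining 2:1 active to inactive responding during the opening three escalation ratios will count as late acquirers, whatever their intake then. Because the rationale rests on scant rat data, we will report acquisition both including and excluding them.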